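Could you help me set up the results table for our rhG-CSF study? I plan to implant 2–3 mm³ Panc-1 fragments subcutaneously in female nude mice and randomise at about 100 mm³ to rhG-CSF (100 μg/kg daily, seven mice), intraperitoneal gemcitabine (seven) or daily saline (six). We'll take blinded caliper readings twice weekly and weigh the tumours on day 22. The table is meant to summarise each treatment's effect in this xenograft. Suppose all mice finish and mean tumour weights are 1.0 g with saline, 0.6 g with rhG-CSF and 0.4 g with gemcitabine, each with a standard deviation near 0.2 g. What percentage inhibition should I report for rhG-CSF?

I'd start with the usual definition of tumour weight inhibition, which is one minus the treated mean divided by the control mean. Here that compares 0.6 g with 1.0 g. Before entering it, I want to check that weight is a fair measure for this treatment.

Human G-CSF is active in mice, and nude mice have neutrophils, so I'd expect neutrophilia and enlarged spleens. Could that distort the tumour weights? Infiltrating myeloid cells or oedema would add mass, so they would tend to hide some inhibition. To create a 0.4 g deficit, treatment would have to remove a very large amount of fluid or stroma, and I see no good reason to expect that. G-CSF can promote growth in some tumour models, but that only limits how far I'd generalise from this xenograft.

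I also wonder whether the starting size matters. Tumours of 100 mm³ weigh roughly 0.1 g, so subtracting that gives gains of 0.5 g and 0.9 g, or about 44% inhibition of growth. That is close to the endpoint figure, and randomisation makes a large starting imbalance unlikely. I'd keep the directly measured weights and state the formula.

As for precision, the 0.4 g difference has a standard error of about 0.11 g, so it is well beyond the expected scatter. The 0.2 g gap between the two active treatments is less secure, and I wouldn't rank them firmly.

I would report 40% inhibition for rhG-CSF, with a rough 95% confidence interval of 20 to 60%. The table would show saline at 1.0 ± 0.2 g (n = 6) as the reference, rhG-CSF at 0.6 ± 0.2 g (n = 7) with 40% inhibition, and gemcitabine at 0.4 ± 0.2 g (n = 7) with 60% inhibition, labelled as day 22 tumour weights, mean ± SD.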